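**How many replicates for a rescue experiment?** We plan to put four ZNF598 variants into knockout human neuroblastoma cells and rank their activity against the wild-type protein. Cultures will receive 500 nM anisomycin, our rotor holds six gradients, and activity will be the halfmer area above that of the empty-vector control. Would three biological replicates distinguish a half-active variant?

**Best answer.** Your replicate count depends on a signal defined only by how far something sediments. When another process sends material to the same place, much of that signal can be indifferent to your protein. Lipid attachment to the protein LC3B has this problem: a soluble intermediate can run with the product on a gel, making inactive reactions look active.

Here the product is a 40S subunit left behind by splitting, and the impostor may be a stalled initiation complex, although that is unproven. What is known is that anisomycin still gives halfmers in ZNF598 knockouts. Subtracting your empty vector could leave mostly noise, so good variants might be indistinguishable from dead ones.

Change the measurement before choosing a number. ZNF598 loss suppresses the movement of polysomes into both 60S and 80S. Express all three as fractions of total ribosomal absorbance, and subtract each line's unstressed values. Pilot wild-type rescue against empty vector in triplicate, and keep the measurements that separate clearly. Size the experiment to detect half that gap, using variation between cultures, since three peaks from one gradient are not three replicates. Report halfmers separately.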